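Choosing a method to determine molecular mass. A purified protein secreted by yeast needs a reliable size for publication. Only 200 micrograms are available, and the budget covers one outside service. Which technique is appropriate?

Use intact protein mass spectrometry. For a yeast-secreted protein of unknown glycosylation, I'd choose MALDI-TOF, because it tolerates heterogeneous glycans that can make electrospray spectra uninterpretable. If the protein is unglycosylated or deglycosylates cleanly, electrospray LC-MS is better, typically giving the mass within a few daltons.

Before booking, run about 2 micrograms on a gel with and without PNGase F or Endo H. A shift or a sharpened smear indicates N-glycans, although O-mannose will survive either enzyme. Then ask the facility to measure untreated and deglycosylated samples as one job, giving you both the secreted mass and a comparison with the sequence.

About 10 to 20 micrograms per sample at 0.5 to 1 mg/mL is usually ample. Use a low-salt or volatile buffer without detergent or glycerol, which means avoiding the SDS and NP-40 in standard PNGase F protocols. When calculating the expected mass, remove the secretion leader and allow for disulfides and leftover leader residues. PNGase F adds about 1 Da per occupied site relative to the bare sequence, while Endo H leaves 203 Da.

Choose SEC-MALS instead if the size you need is the oligomeric state in solution, though it may consume half or more of your sample. SDS-PAGE and ordinary gel filtration give only apparent sizes and are particularly misleading for glycoproteins.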